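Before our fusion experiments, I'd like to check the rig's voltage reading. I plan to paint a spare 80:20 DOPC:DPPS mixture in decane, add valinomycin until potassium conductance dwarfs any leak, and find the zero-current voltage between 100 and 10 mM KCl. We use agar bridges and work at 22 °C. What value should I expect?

You are delivering a lipid in a solvent that barely dissolves it, which can leave a membrane different from its recipe. Painted DPPS mixtures may fail to seal or contain too little DPPS. That spoils studies of chain packing in fusion, as does substituting unsaturated DOPS, and is why such studies deliver the lipid from water.

For the shortfall to mislead you, though, your reading must depend on composition. Across a membrane conducting essentially only potassium, the zero-current voltage is set by temperature and the bulk potassium activities. Missing DPPS could change the conductance, but not that voltage.

Expect about 54 mV, allowing for activity coefficients, with the dilute side positive. Paint as planned, confirm thinning and a good seal, then add valinomycin and read the voltage on any membrane that holds.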